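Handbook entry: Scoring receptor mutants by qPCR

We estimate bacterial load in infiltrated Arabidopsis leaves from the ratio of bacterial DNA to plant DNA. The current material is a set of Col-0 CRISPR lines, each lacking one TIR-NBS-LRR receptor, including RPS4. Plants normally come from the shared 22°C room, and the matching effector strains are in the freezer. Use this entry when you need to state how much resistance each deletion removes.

1. Raise and infect the RPS4 lines and their controls at 24°C. In the shared room, backup resistance can make the deletion look like wild type, although it may be fully susceptible two degrees warmer. More precise qPCR cannot reveal a difference that the plants are not expressing.

2. Pilot other receptors at 22°C and 24°C, one after the other if necessary. Their windows may differ. Choose a setting where wild type still resists, remembering that AvrRps4 resistance is lost by 28°C.

3. Put a logger among the rosettes, because a small offset from the set point matters. Keep humidity at 70% and light at 90–140 µmol photons/m²/s for eight hours daily, since these may also affect the outcome.

4. Infiltrate four-week-old plants of every line with effector and empty-vector strains separately, at 5×10⁴ CFU/mL. Sample on days 0, 2 and 4. Check some samples by plating, since qPCR also detects dead cells.

5. Calculate protection as mean log10 load with empty vector minus mean log10 load with effector. Subtract the deletion's protection from the wild type's to obtain the nonredundant contribution.

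6. Inspect the controls before interpreting it. Strong, equal protection calls for a slightly warmer retest. An unprotected wild type suggests overheating or a failed assay. Low empty-vector loads in a mutant indicate raised basal defense.

7. To identify a backup, run wild type, both single mutants and the double at both temperatures. Consider Columbia's temperature-sensitive SNC1, which explains part of the compensation, and paralogs such as RPS4B.

8. Repeat independently, and record accession and temperature with each value. A null at 22°C means only that no requirement was detected there.

The 24°C recommendation rests on one receptor in one laboratory, and findings elsewhere are mixed. Verify it in our cabinets, and do not expect warming to remove every backup.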